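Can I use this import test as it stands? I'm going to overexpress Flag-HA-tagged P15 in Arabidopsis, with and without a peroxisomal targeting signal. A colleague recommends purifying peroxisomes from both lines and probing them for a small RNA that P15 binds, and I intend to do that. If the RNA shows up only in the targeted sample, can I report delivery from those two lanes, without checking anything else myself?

A fusion like yours can bring readily detectable small RNA into Arabidopsis peroxisomes while the protein is barely visible there, even with an antibody against P15 itself. Your colleague is therefore right to follow the cargo, and you don't need to explain the weak band first.

You do need two checks on your own material. First, probe total RNA to show that both lines contain the cargo, since a control plant that lacks it would give an empty lane regardless of targeting. Second, prepare the peroxisomes in parallel and confirm similar amounts of hydroxypyruvate reductase, since poor organelle recovery could also empty that lane. For each preparation, use 20 g of unfrozen rosettes harvested after 16–20 hours in darkness.

Blot for the fusion too, using a loading series to choose a heavier load than the marker needs. It may stay faint despite being plentiful in total extract.

If you detect neither RNA nor fusion, leave import as unproven. If both checks pass and the RNA appears only with the signal, report targeting-dependent delivery and keep the line.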